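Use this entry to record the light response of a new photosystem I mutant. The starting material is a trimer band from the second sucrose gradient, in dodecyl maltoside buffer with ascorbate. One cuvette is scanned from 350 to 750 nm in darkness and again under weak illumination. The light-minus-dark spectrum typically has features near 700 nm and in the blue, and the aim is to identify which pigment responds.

Both spectra come from the same cuvette. Loose carotenoid misleads when separate preparations contain unequal amounts, but here its amount is identical in both scans.

1. Use the band without another gradient, because unchanging background pigment cancels.
2. Leave the cuvette in place between scans, so that the baseline stays fixed.
3. Subtract dark from light without rescaling, since the concentration is constant.
4. Rescan after dark recovery to exclude drift or permanent bleaching.
5. Interpret reversible features, including blue ones, as light responses. Bleaching near 700 and 430 nm is characteristic of P700 oxidation.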